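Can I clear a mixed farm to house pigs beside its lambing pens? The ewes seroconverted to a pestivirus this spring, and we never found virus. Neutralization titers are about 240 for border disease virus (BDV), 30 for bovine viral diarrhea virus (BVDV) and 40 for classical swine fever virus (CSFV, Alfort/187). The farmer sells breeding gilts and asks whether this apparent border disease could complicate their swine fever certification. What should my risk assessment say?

Titers like these arise from antibodies cross-reacting with whichever strains the laboratory offers, so the highest need not identify the infecting virus. BDV could produce them, but so could a CSFV-related ovine pestivirus, whose antibodies often neutralize genotype 1 CSFV, such as Alfort/187, poorly and genotype 2 strongly. That matters for certification, because this virus can cause reactions in CSFV E2 ELISAs and in PCRs targeting the 5′ untranslated region.

Keep the animals apart while you get a parallel endpoint retest that includes two genotype 2 strains, such as Diepholz and Catalonia01. Retain Alfort/187, and include both BVDV types, two BDV strains including a local isolate, and ideally the ovine virus.

Within each serum, compare the highest titer for each species. Base your assessment on probable BDV only if it consistently leads everything, genotype 2 included, at least fourfold. If genotype 2 has that advantage over BDV and BVDV, call the veterinary authority before moving pigs, because actual CSFV must be excluded.

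Evidence for this pattern is slim, particularly in older infections. Sequencing virus from a later fetus or weak lamb would settle the identity.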